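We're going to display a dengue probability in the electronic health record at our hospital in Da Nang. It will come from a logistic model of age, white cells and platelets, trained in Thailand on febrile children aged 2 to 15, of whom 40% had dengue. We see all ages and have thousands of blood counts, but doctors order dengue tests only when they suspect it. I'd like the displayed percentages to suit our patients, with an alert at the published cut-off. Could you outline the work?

Your most important job is to obtain dengue prevalence from confirmed local diagnoses, because differences in prevalence account for part of a transferred model's miscalibration. Your stored blood counts cannot reliably supply it. Expectation-maximisation, which estimates prevalence from the predictions, typically comes out about a fifth above the true value in these transfers, and sometimes much further off. Averaging the predictions has little overall bias but could still miss badly at your hospital.

1. Limit the display to ages 2 to 15. A children's model can rank an all-age population little better than chance.

2. Start by testing consecutive eligible children, whatever their scores or the doctor's suspicion. Your existing tests cover a selected group. For prevalence π and a 95% margin d, you need n = 3.84π(1 − π)/d² children. About 100 give ±10 percentage points, and 400 give ±5.

3. Convert each prediction p to q using logit(q) = logit(p) + logit(π) − logit(0.40), where logit(x) = ln[x/(1 − x)]. If π were 0.20, a prediction of 50% would become about 27%.

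4. Check the conversion on at least 100 consecutive diagnosed children. It usually helps when prevalence comes from the whole scored population, but that benefit is not established for a small sample. Split the children into five groups, and adjust each group using π from the other four.

5. Calculate deviance, −2Σ[y ln q + (1 − y) ln(1 − q)], with y equal to 1 for dengue and 0 otherwise. Repeat with p, and plot observed against predicted risk for both. Keep the adjustment only if deviance falls. If miscalibration remains, first try refitting the intercept and slope on logit(p).

6. Measure sensitivity and specificity at the published cut-off. Imported thresholds often unbalance them, and if yours does, first try retuning it on these children's scores.

Label the display as uncalibrated until the diagnoses are in, then release the version that your check supports.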